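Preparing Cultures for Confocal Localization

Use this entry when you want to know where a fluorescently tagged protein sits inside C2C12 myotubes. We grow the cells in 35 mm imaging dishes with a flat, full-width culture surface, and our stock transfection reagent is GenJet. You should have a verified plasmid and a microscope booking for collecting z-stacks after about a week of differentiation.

A quick reading could blame your protein for stunted, dim cells that the manufacturer's suspension protocol actually caused.

1. Grow myoblasts to about 95% confluence and keep them attached, because fusion requires contact.
2. Give 2 µg DNA and 8 µL GenJet 15 minutes in 200 µL serum-free DMEM to form complexes.
3. Substitute 200 µL serum-free DMEM for the culture medium to maintain coverage, then add the complexes.
4. Allow 20 minutes at 37°C for delivery before adding 2 mL growth medium.
5. Induce differentiation 3.5 hours afterward. This interval is workable but unoptimized, so confirm fusion in brightfield.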